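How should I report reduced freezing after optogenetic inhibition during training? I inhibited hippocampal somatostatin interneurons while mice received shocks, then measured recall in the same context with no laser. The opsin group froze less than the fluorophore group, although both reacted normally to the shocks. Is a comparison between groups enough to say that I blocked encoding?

That comparison establishes poor natural recall. However, inhibition during learning can become part of what retrieval requires, leaving a memory that appears once you inhibit those neurons again.

To look for it, run a shock-free OFF-ON-OFF session lasting two, three, and two minutes, with your original light settings and fibers. Do this in a distinctly new context and in the conditioned one, balancing the order across mice. Somatostatin inhibition can elicit freezing in a new place, but limited evidence suggests that low-frequency cortical stimulation restores it only where training occurred. One context could therefore miss the effect.

Calculate ON minus first OFF percent freezing per mouse and context, and compare it with fluorophore mice treated identically. Include opsin mice shocked without light to exclude freezing caused by inhibition alone.

A reversible increase that depends on prior pairing shows that fear was stored. Suggest impaired encoding or consolidation only if all tests show poor recall, inhibition is verified, and controls learned. Reports disagree on how widely this holds, so try it in your own animals.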